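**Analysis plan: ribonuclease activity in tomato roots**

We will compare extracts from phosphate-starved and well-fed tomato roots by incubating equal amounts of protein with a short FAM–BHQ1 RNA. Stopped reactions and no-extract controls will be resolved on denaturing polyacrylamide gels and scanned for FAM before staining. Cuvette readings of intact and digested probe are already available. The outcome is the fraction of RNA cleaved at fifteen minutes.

We will calculate cleavage as P/(P + f × S), using background-subtracted product (P) and intact (S) intensities. The factor f will be the cleaved-to-intact signal ratio of equimolar standards on the same gel.

The cuvette ratio will not be used, because it could greatly underestimate cleavage. Denaturing electrophoresis can remove most BHQ1 quenching, probably by altering the quencher chemically, leaving intact probe over half as bright as product. Evidence across probes is limited, so we will confirm that P + f × S stays constant across equally loaded lanes.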